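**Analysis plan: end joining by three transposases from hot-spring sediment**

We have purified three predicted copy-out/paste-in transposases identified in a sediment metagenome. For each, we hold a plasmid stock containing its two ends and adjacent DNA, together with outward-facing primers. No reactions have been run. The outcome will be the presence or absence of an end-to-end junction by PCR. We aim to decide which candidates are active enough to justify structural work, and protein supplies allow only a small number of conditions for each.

A junction signal arises when the transposase joins one strand of its two ends and PCR copies across that rare link. Its presence thus depends on whether the donor permitted joining during incubation. Plasmid stocks are mostly supercoiled, a state that can suppress detectable joining even for an enzyme that prefers supercoiled integration targets. Screening the stocks directly could lead us to discard active candidates.

**Primary condition.** Each donor will be cut once in the backbone, with both ends and flanks retained, before protein is added. Digestion after incubation is no substitute.

**Comparison.** An equal quantity of supercoiled donor will be run in parallel and linearized after stopping, to limit amplification bias. This comparison takes priority over metal and temperature screens. A hot-spring origin does not guarantee that extra heat will help.

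**Controls and reactions.** Each set will include a linear one-ended donor and a no-protein reaction. We will start at 0.25 micromolar protein to limit aggregation and set incubation length by a time course.

**Scoring.** The predicted product length is the sum of the two primer-to-end distances plus a spacer of several base pairs. We will clone candidate bands and screen a few dozen colonies each, as many clones may not be junctions. Spacers will be matched to the donor flanks, with the supplying flank identifying the attacked end. Attack by either end is acceptable. A candidate is positive if it yields sequence-confirmed junctions that are absent from controls.

**Negative results.** A blank from supercoiled donor alone will never count as inactivity. Candidates blank on both forms will be tested for integration of precleaved ends, including the full subterminal binding site, into supercoiled target.

**Limits.** The rationale comes from a single enzyme and donor, and may not extend to our candidates or to cells. We will report no fold differences from endpoint bands. Any apparent preference will be followed up by quantitative PCR on supercoiled, relaxed circular and linear donors, to separate relaxation from an effect of free DNA ends.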